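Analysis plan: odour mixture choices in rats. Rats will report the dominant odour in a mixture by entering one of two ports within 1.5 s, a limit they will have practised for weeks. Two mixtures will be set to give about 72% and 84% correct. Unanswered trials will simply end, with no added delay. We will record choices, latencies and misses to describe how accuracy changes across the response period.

We will count misses and plot accuracy against latency for each mixture, with confidence intervals. In humans judging motion under short, practised deadlines, estimated accuracy can reach roughly chance at the deadline at both difficulties, even though unpenalized misses stay rare. Treating the limit as merely removing slow responses then overpredicts late accuracy. Results differ between labs, and in rats this is only a risk, so our data must decide. We will accept simple truncation only if it reproduces both misses and late accuracy. If late trials are too sparse, we will claim no endpoint.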